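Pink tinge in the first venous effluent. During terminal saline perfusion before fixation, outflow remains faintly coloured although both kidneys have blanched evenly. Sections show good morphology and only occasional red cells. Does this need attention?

No, this doesn't need attention. Even blanching, good morphology and only occasional red cells show that the kidneys are being cleared well. The first effluent carries residual blood, and it takes very little to keep the outflow faintly pink. In a whole-body perfusion, blood also continues to trickle from slower-clearing tissues and the cut edges at the outlet.

Keep your current routine and switch to fixative once the kidneys are uniformly pale and the outflow is mostly clear. Waiting for it to become completely colourless only delays fixation, and proximal tubules deteriorate quickly. Raising the pressure to chase the last trace can also distort the tissue.

I'd only change something if you later see one of these:

- Dark patches remain in a kidney, which suggests air or clot. Check the line for bubbles and consider giving heparin beforehand.
- Both kidneys blanch slowly, which usually means a misplaced cannula or a restricted outlet. Reseat the cannula and widen the venous cut.
- Residual red cells interfere with peroxidase staining. A standard block with 3% hydrogen peroxide for about ten minutes usually deals with them.

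Note the flush volume, time and pressure or pump rate you used for these animals, and keep them the same for the rest of the series.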